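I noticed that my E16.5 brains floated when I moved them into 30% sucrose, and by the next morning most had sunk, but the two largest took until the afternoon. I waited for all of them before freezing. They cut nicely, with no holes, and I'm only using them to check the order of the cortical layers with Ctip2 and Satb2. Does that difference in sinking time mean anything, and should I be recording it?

No, the difference is normal, and you don't need to record it for a layer-order check. Brains float at first because 30% sucrose is denser than the tissue, then sink as it diffuses in. Larger brains simply take longer, and a day or so is typical at E16.5. Waiting for all of them was right, and clean sections without holes show that cryoprotection worked. The extra hours won't affect either marker, so "30% sucrose until sunk" is enough for your notes.

Go ahead and stain, comparing sections at matched rostrocaudal levels. Expect strong Ctip2 in layer 5, weaker Ctip2 in layer 6, and Satb2 mainly more superficially. Some overlap, and Satb2 cells in the intermediate zone, are normal at this age because upper-layer neurons are still migrating.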